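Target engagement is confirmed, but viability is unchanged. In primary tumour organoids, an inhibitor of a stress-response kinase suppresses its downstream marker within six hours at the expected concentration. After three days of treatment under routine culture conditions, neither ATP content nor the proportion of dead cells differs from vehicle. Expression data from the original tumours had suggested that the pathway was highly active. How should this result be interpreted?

The likeliest interpretation is that the kinase is active but dispensable for survival under these conditions. Rich medium removes much of the nutrient limitation found in tumours, except in compact cores, and an expression signature shows pathway activity without establishing dependence.

I would test the possibilities in this order:

1. If your medium contains Y-27632, it may be suppressing death. It can mask core killing by GCN2 inhibition in colon tumour spheres, though this may not hold for your kinase or tissue. Wash it out of formed organoids and compare drug against vehicle with and without it, imaging the cores and checking that controls tolerate withdrawal.
2. The dependence may require stress. Run a dose response with and without a relevant challenge, such as amino acid restriction for GCN2, low-dose tunicamycin for PERK, or standard chemotherapy. Choose a level that induces the marker but reduces viability by no more than about 20%. Evidence is mixed on whether GCN2 inhibition kills or protects glutamine-starved cells, so look for both against a starved vehicle control.
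3. Three days may be too short. Treat for 7 to 14 days, renewing drug every two to three days, then replate without drug to measure regrowth. Include a day zero reading to confirm that controls grow.
4. Inhibition may fade or be bypassed. Recheck the marker at 24 and 72 hours. If fresh drug reverses a rebound, dose more often. Otherwise, test for compensation by a parallel kinase.
5. The tumour signature may have come from stroma or ischaemia during collection. Staining the original sections will show which cells carry it.

Confirm any emerging effect with an unrelated inhibitor or genetic knockdown. If sustained inhibition does nothing under stress and without Y-27632 across several donors, report that these models do not depend on the kinase under the conditions tested.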